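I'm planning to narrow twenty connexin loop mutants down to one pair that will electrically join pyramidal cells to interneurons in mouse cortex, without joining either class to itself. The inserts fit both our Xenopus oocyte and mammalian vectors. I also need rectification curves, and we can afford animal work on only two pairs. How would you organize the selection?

Think hardest about the stage at which candidates leave for good. When that filter runs in a different host from the final experiment, it may remove them for behaviour peculiar to the test host. You never see the error, because nobody follows up the rejects.

Since oocytes suit your rectification curves, it will be tempting to drop every mutant that self-couples there. Your shortlist could then come out too short, perhaps missing your best pair. An engineered connexin can give clear currents with itself in oocytes, yet none detectable in mammalian cells, and alter circuits only with its partner. This is unexplained, and how often it happens is unknown. Treat an oocyte positive as grounds for a mammalian test, and base redesign on that test.

Start with separate HEK293FT populations expressing green and far-red fusions. Plate them together and measure the percentage of transfected cells carrying both labels, excluding doublets. Pair each mutant with itself, its partner, Cx36 and Cx43, in about six replicates. Incompatible pairs score roughly 1–3% and compatible ones 12–25%, but use your own controls and confirm membrane localization.

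Take the promising pairs to dual patch clamp in cells lacking Cx43 and Cx45, with about ten cell pairs per condition. Choose your two from those that conduct together while each member alone stays at background, even if the oocytes disagree.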